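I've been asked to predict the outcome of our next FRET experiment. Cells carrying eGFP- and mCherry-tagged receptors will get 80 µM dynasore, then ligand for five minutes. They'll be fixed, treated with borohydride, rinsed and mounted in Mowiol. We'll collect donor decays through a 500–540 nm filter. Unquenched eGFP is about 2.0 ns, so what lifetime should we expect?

The usual worry is acceptor light leaking into the donor channel, but mCherry emits essentially nothing in that band.

I'm less sure about loading the sample with a small molecule and then assuming that only the label shines. A filter passes anything of the right colour, whatever its source. Cytometrists meet this with the inhibitor trans-Ned 19, whose glow can enter the GFP detector and get negative cells counted as positive.

My additive is dynasore, and its photons would be fitted as part of the donor decay. Dimerisation alone should give roughly 1.8 ns, or 10% FRET. But dynasore happens to have a broad, short-lived fluorescence that can survive all this processing and spread through the mountant. We could see something near 0.7 ns and report 65% FRET. The evidence is too thin for me to promise that figure at our dose.

So I'll test for the drug's light first. I'll mount cell-free, untransfected and donor-only samples with drug or vehicle, and inspect both channels before masking. A treated donor reference can expose the trouble but can't reliably cancel it, because the drug's photon share changes with expression and quenching. If the blanks fail, I'll propose knockdown. I'll also measure acceptor anisotropy, which true FRET lowers and dynasore can raise to around 0.4.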